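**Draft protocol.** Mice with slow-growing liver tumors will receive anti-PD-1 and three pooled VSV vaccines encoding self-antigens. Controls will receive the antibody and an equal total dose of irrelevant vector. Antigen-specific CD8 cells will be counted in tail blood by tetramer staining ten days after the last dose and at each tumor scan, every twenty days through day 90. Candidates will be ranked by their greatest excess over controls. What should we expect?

**Comments.** Day 10 suggests a schedule made for fast responders, which can write off slow ones. In broth cultures of cattle swabs, for instance, stopping when total growth levels off understates the late-growing *Histophilus somni*. Likewise, a pooled VSV self-antigen can be negative at day 10 and positive at day 30.

But that mistake needs an early cutoff, and this draft has none, because the same mice are followed for three months. Expect that an immunogenic candidate may start at background and rise later, which your ranking already allows for. Proceed unchanged.

1. Bleed on the listed days.
2. Compare each count with that day's controls.
3. Rank candidates by their greatest excess.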